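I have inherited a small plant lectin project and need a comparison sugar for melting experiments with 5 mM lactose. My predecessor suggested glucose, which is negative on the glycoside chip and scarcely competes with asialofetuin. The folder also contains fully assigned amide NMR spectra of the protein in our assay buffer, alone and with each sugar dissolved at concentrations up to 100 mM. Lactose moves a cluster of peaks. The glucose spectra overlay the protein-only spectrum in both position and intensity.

Before accepting the suggestion, I should ask whether glucose could be binding somewhere that nobody has looked. That worry applies when the evidence consists only of tethered sugars and competition. A second site that swallows the anomeric end cannot accept the chip's glycoside, and sugar bound there need not dislodge asialofetuin. Subtracting such a sugar's thermal shift could remove real stabilisation.

The spectra settle this. They were recorded with free glucose, and they follow residues throughout the protein without relying on a reporter ligand. Filling another pocket should move or broaden nearby peaks. Nothing changes, even at twenty times my working concentration, while the response to lactose shows that the protein is active and that binding is detectable. I have no reason to book further binding experiments.

Glucose will do. I will prepare replicate wells with buffer alone, 5 mM glucose and 5 mM lactose, keeping protein and dye constant. Then I will subtract the melting temperature in glucose from that in lactose and report the difference as specific stabilisation, citing the spectra to support the control.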